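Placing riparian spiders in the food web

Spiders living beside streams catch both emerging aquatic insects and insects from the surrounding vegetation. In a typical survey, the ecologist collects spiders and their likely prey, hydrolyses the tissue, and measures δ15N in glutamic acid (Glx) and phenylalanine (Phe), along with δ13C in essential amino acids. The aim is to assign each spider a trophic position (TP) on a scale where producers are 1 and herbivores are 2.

Give the spider's own feeding step a separate term. Most consumers widen the Glx−Phe difference by about 7.6‰ over their food, but spiders appear to add only about 1.9‰. The standard equation treats all steps alike and so places spiders about 0.75 too low. One that eats strict herbivores scores 2.25 instead of 3. Dividing everything by 1.9 also fails, because the lower steps fractionate normally. Use:

TP = 2 + (δ15N_Glx − δ15N_Phe − β_mix − 1.89) / 7.64

The producer difference is β_mix = 3.4f − 8.4(1 − f), where f is the fraction of protein originating in algae rather than C3 plants. Estimate f for each spider from essential amino acid δ13C, counting litter as terrestrial. An error of 0.1 in f moves TP by about 0.15.

For insect prey, use their own f, omit the 1.89 and start from 1. Spiders should lie about one level above their diet-weighted prey. Make this check, because the spider constant rests on thin evidence, particularly for web builders. It does not apply to other predators or to bulk δ15N.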